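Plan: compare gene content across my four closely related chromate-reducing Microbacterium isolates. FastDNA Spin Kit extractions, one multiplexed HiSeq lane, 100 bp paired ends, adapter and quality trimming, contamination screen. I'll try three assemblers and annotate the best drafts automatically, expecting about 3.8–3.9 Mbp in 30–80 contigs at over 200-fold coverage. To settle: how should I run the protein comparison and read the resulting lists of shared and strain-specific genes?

Could the drafts lack enough sequence to invent strain differences? At over 200-fold coverage and 30–80 contigs, most breaks should fall at repeats such as rRNA operons and insertion sequences. Even if every break spoiled a gene, that would be roughly 1–2% of about 3,700 genes. That matters for individual absences, but hardly for the shared core or large islands.

What else does the handling do? Bead beating shears DNA, but the fragments remain much longer than these libraries need. The silica cleanup and kit contaminants should matter little with abundant cultured DNA. Library PCR can underrepresent this GC-rich material, although the depth leaves ample margin. Multiplexing can misassign a few reads, but these would give very low-coverage contigs that I can remove. None of this undermines the comparison.

I'll therefore go ahead, using one assembler for all four if quality is comparable, and identical annotation settings. I'll run all-against-all protein searches and cluster orthologues, starting at roughly 70% identity over 70% of both lengths, then check that the lists hold at 50% and 90% identity. Families found in all four are the core, those in two or three are accessory, and those in one are candidate strain-specific genes. Before calling an important gene absent, I'll search the other assemblies with tBLASTn and map their reads to it, which catches missed annotations and contig breaks. I expect a large core, with differences concentrated in mobile elements and hypothetical proteins. Any reductases or chromate transporters remain candidates until tested functionally.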